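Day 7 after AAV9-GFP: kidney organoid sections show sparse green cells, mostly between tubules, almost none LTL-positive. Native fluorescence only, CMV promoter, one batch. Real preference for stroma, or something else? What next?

The best bet is weak AAV9 transduction overall, with stroma simply easiest to reach, and I'd try AAV6 next. These sections can't establish a preference yet. In order of likelihood:

1. The capsid is limiting. AAV9 is inefficient on cultured renal epithelium even in monolayers, and AAV2 is often weak too, whereas AAV6 can label much of an intact organoid. Compare AAV6 with your AAV9, optionally adding AAV2 and AAV-DJ, using the same cassette at about 10¹⁰ and 10¹¹ genomes per organoid. Count a dissociated sibling to make sure you reach 10⁵ per cell.
2. Native fluorescence is undercounting. Fixation and processing dim GFP, so use an anti-GFP antibody with a far-red secondary, alongside a no-virus control.
3. Access is limiting, since tubules sit behind basement membrane with their apical surfaces enclosed.
4. CMV is weak or silenced in the tubules. Compare it with CAG in the same capsid.

Start by staining spare sections for GFP, LTL, EpCAM and MEIS1/2 or PDGFRβ, since LTL-negative doesn't necessarily mean stromal. Score the percentage positive within each population, separating edge from core, because abundant stroma can look like preference. If tubular GFP appears, detection was part of the problem.

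Next, run the capsid comparison on intact and dissociated organoids side by side at matched genomes per cell, and read at days three and seven. Score AAV6 the same way, as it may not cover every lineage equally. Rescue by another capsid points to AAV9 itself, tubular labelling only after dissociation to access, and rescue by CAG to the promoter. A stromal bias that survives dissociation and the promoter swap across three batches is believable.

If tubular expression is the goal and no capsid delivers it, use lentivirus on progenitors before aggregation.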